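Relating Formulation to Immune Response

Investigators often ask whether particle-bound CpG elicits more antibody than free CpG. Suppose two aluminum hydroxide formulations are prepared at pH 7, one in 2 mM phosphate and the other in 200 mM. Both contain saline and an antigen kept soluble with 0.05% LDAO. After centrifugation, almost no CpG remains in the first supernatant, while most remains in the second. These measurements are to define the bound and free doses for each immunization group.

Such dose assignments require that CpG stay dissolved unless it adsorbs. High phosphate makes aluminum hydroxide negative, leaving CpG unbound and exposed to detergent. LDAO at 0.05% can deplete this pool, apparently by precipitation, even in neutral saline that shows no cloudiness. Partial depletion in the second formulation should therefore suggest incompatibility first. The intended comparison of bound with free CpG may include a third, insoluble form.

Simply omitting aluminum is an inadequate control, because the detergent still acts. Prepare aluminum-free CpG in each buffer both with and without LDAO, process it like the vaccine, and measure against matched blanks:

Recovery = supernatant CpG with LDAO / supernatant CpG without LDAO.

Assign a bound fraction, 1 − (sample/control), only where recovery is complete within replicate error. Otherwise, reduce LDAO in both groups as far as antigen solubility permits. Confirm recovery again with antigen present and after storage, since even traces of detergent may then cause losses.

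Precipitation at neutral pH is inferred, and experience differs among laboratories. Each formulation should be checked before animals are dosed.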